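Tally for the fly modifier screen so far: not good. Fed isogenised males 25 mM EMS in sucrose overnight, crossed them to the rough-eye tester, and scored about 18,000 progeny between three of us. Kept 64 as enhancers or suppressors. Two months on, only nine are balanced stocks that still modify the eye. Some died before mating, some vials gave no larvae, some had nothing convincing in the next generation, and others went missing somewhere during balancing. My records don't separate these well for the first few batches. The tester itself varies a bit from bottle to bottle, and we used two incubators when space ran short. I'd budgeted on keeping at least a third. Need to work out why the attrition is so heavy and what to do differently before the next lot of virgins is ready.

My best bet is F1 mosaicism: EMS-treated sperm often give mutant eyes without a mutant germline. Add false positives and sterility, and a third was optimistic. Next round:

- I'll expect 10 to 15% recovery, score at least 50 tester-carrying progeny per candidate, and balance from modified F2s.
- I'll use one incubator, uncrowded bottles and blind-scored untreated controls. Similar hit rates in controls would implicate tester noise, while a few clearly modified F2s suggest mosaicism.
- I'll favour males and mate each immediately to three to five virgins.
- I'll keep several sublines and the source vial until balanced stocks retest, in case I balance the wrong chromosome.

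Meanwhile, I'll sort the well-recorded losses by stage and retest my nine in both incubators. If noise dominates, I'll keep only strong modifiers.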